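Molecules that travel together get counted together, usually under the name we had in mind. Take gasdermin D, a protein that is cut to release a membrane-piercing fragment. Cells infected with mycobacteria can produce a second fragment of nearly the same size, and different antibodies recognise both. A strong, convincing signal can therefore overstate the pore-forming form. Detecting a band well doesn't tell us what is in it.

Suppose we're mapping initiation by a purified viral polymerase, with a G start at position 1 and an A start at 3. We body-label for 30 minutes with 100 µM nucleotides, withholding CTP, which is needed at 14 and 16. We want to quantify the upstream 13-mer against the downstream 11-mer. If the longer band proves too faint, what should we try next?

We would be strengthening a signal known only by its position, and, as on that blot, two molecules could supply it. Polymerase sometimes passes a missing-nucleotide stop, and a chain running from 3 to the stop at 16 is a 13-mer too. Longer incubation, or more of a slightly contaminated stock, may favour exactly that product. We could optimise the leak and report it as upstream initiation. And whereas the gasdermin fragments separate on a longer run, our RNAs have no length difference to exploit.

So the next experiment identifies the 5′ end, without which the band is merely an upper bound. Use γ-32P ATP to mark downstream chains, with no phosphatase and an inactive-enzyme control. Label at 13 reveals read-through. Then try purer nucleotides and shorter incubations, which should reduce that product's share. Test γ-32P GTP separately, but treat a blank cautiously, because the upstream start may need so much GTP that the label is diluted beyond detection.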